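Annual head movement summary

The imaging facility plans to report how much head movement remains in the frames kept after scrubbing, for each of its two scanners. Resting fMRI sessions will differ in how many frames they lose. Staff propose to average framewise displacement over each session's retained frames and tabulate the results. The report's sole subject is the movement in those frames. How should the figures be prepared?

Mean displacement falls short when it is used to clear scrubbed data for connectivity comparisons between people, since connectivity can still vary with the number of frames lost. This report makes no claim about connectivity. It asks about movement in the kept frames, which is exactly what the proposed average measures.

1. Calculate framewise displacement on the complete series, using one definition throughout. Doing this before removing frames avoids counting the change across a gap as a single movement.
2. Apply each session's scrubbing mask, so that only the frames being described contribute.
3. Add up the retained displacement values and divide by their number. Dividing by the original run length would understate movement in heavily scrubbed sessions.
4. Give the median and interquartile range of the session means for each scanner, so that a few restless visitors do not dominate the summary.
5. State the displacement definition and scrubbing thresholds, because both affect the figures.

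Report the result as mean framewise displacement over retained frames, in millimetres, as proposed.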